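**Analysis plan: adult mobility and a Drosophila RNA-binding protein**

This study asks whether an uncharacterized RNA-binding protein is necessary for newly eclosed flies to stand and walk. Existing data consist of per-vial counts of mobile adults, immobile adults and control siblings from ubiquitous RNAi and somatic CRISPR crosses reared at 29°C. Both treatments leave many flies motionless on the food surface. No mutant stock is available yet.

The usual first analysis would test each treatment against controls and declare a requirement if both were significant. However, independent artifacts can each immobilize flies, so agreement cannot establish necessity.

Our primary comparison will instead be immobility in trans-heterozygotes of two sequenced germline nulls versus controls, at 29°C in vials inverted before eclosion. We will claim a requirement only if nulls are affected, ideally with rescue. Otherwise, we will test each reagent in null and wild-type backgrounds, comparing mobile treated-to-sibling counts by odds ratio with a confidence interval. Protection will support compensation, and persistent immobility will indicate an artifact.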